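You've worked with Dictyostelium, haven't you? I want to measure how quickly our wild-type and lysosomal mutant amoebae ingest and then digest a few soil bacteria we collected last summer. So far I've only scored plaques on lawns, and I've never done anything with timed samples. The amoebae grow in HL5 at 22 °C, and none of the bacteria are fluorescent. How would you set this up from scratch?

I haven't done bench work, but I'd use a pulse and chase with plate counts. Wash amoebae grown without antibiotics into Sorensen buffer at 2 million per mL, add ten bacteria per cell and shake at 22 °C.

For uptake, sample at 0, 10, 20 and 30 minutes. Wash three times in cold buffer (300 g, three minutes), lyse in 0.1% Triton X-100 and plate. For killing, wash the remainder, return it to 22 °C and sample at 0, 30, 60 and 120 minutes.

Include an on-ice binding control and your usual food bacterium, and check first that each isolate tolerates Triton.

Counts measure survival, so fast killing can resemble poor uptake. To separate them and watch digestion, label bacteria with an amine-reactive fluorescent dye and use microscopy.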